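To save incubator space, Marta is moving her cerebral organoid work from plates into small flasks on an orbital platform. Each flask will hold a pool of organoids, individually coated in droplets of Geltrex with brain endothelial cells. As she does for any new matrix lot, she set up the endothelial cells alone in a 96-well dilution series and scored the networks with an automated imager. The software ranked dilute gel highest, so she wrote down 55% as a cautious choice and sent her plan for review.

An imager's ranking of this sort comes from cells assembling inside stationary gel that the well supports. Marta's flasks will contain unsupported droplets in moving medium, with living tissue at the center of each. Those droplets are short-lived carriers. Their degradation, together with organoid growth, brings the endothelial cells onto the tissue, where networks develop even from gel that scores badly in wells.

Her 55% is therefore less cautious than it seems. Droplets already fragment easily at 60% in shaken plates, and she has no reason to expect flasks to spare them.

She should start from 80%, using 20 µL of Geltrex plus 5 µL of suspension at 10 million cells per mL for each organoid, and wait three days before shaking. Experience with these limits is slight and comes from plates, so she should trial adjacent strengths in her actual flasks at 2,000 cells per µL. She should tally unbroken droplets, quantify CD31 coverage and junctions, and section for ingrowth. Thinner gel is justified only if 80% vascularizes poorly and the thinner droplets endure.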